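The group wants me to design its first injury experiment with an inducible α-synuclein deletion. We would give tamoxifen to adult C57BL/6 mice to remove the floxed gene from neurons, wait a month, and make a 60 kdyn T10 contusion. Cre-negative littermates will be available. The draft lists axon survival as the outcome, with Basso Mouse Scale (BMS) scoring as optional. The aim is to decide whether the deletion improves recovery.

I'm striking out "optional". In constitutive B6;129 α-synuclein knockouts, a 75 kdyn T9 contusion spares more axons just above the lesion centre than in controls, yet stepping ends up about two BMS points worse. On the other hand, viral knockdown can modestly help hindlimb function after milder contusions. I can't tell from either which way our mice will go. If they resemble the constitutive line, axon counts alone would have me recommending something that harms walking.

So the drug-free comparison comes first. I'll give the Cre-negative littermates the same tamoxifen, score everyone blind on days 7 and 14, and count axons afterwards. Normal pre-injury walking won't excuse me from this, since the constitutive knockouts have that too. If I find no deficit, I'll stay with ordinary BMS.

If our deleted mice do lag, my first attempt at uncovering unused stepping will be SKF-81297, a dopamine D1/D5 agonist. In the B6;129 knockouts it briefly restores roughly control-level scores on day 7 and adds about a point on day 14. For ours, it would be a trial. On both days I'd score each group, inject 1 mg/kg intraperitoneally, and rescore blind 15 minutes later. I'd note sole stepping, meaning BMS 4 or more, and compare movement time with and without drug to catch general stimulation.

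A response wouldn't tell me why they lagged, because poor scorers of any genotype might improve. I'd next try including controls with equally low scores and randomizing both groups to drug or vehicle. The same gain on vehicle would suggest retesting. The same drug gain in both groups would mean general facilitation. Extra gain in deleted mice would call for lumbar dopamine release measurements. No gain would send me back to dose and lesion, with the cause left open.

The revised draft will require both outcomes, and drug-free walking will decide whether recovery improved.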